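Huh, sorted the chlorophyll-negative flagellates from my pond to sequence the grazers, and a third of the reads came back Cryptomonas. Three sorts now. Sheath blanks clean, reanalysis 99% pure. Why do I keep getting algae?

My best bet is that you're sorting real, colourless cryptophytes whose reads are classified as Cryptomonas. Several lineages, including the former Chilomonas, have lost photosynthesis and live on dissolved organics in ponds, so they belong in your gate. Others may be the very grazers you want, though their identity is still uncertain. Next likeliest are grazers carrying Cryptomonas DNA after digesting its pigment, then bleached or damaged algae. Reanalysis would pass all three.

Sort a few thousand cells onto a filter, stain with DAPI and look. Intact, unpigmented cryptomonads support the first explanation, and cryptophyte CARD-FISH will distinguish whole cells from food vacuole contents. Also place your reads in a Cryptomonas tree. A close match to C. paramecium would be telling, but grouping with photosynthetic species doesn't prove your cells are algae.

If they're colourless residents, keep the reads, and test for uptake of fluorescently labelled bacteria in fresh pond water to see whether they count as grazers. If they're prey or damaged cells, drop those reads and sort fresh samples with a viability dye.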